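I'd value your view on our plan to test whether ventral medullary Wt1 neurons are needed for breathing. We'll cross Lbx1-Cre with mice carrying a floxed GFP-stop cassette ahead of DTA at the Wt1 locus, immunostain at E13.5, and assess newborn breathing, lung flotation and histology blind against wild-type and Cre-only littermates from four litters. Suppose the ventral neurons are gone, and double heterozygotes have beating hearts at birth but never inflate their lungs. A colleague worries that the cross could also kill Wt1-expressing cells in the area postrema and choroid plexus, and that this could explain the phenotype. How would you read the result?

I start with which cells can make DTA. They need both an active Wt1 locus and a history of Lbx1-Cre expression, so Wt1 alone is not enough. Choroid plexus epithelium comes from the roof plate region, outside the Lbx1 lineage, and I have no good reason to expect substantial overlap in the area postrema. DTA stays within the cell that makes it, and losing either structure would be a poor explanation for never taking a breath. Preserved Wt1 or GFP staining in your sections would check this directly.

I also consider overlap elsewhere. Diaphragm muscle precursors express Lbx1, but Wt1 there mainly marks the separate mesothelial and connective tissue lineages. Spinal Wt1 interneurons do derive from Lbx1 cells and will probably be lost too, but they chiefly coordinate locomotion, making them an unlikely cause of complete failure to breathe.

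Beating hearts with uninflated lungs fit a failure to start breathing, and the missing medullary neurons are the likeliest cause. I would read the result as good support for their being needed for breathing at birth, while describing the ablation as covering Lbx1-lineage Wt1 cells, including the spinal ones. Your colleague's alternative is unlikely and would not change my reading.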